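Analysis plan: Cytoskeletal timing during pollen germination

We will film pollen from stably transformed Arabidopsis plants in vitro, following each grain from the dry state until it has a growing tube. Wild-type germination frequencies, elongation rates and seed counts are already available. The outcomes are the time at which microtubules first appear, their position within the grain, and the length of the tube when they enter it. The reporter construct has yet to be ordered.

All outcomes will be scored with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that labels both grains and tubes. Tagged tubulins remain largely diffuse in grains, even as pollen isoforms under native promoters in their own mutants, and would make assembly seem falsely late. EB1 fusions also fail to label these arrays.

A homozygous, moderately fluorescent line will qualify if it meets four conditions:

1. It shows filaments at both stages.
2. Its arrays resemble wild-type anti-β-tubulin staining, without excess bundling.
3. Its germination, elongation and fertility are normal.
4. Its filaments disappear after about 15 minutes in 1.5 μM oryzalin.

Staining is mandatory because tubes grow almost normally without microtubules. It also tests the marker locally, since published support is narrow and results differ between labs.

Time zero will be the addition of medium. For each grain, we will record the first frame containing filaments, their location and the tube length at entry. Diffuse signal before hydration will count as normal. Timings will be reported with the caveat that MBD may favour some microtubules or alter their dynamics.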